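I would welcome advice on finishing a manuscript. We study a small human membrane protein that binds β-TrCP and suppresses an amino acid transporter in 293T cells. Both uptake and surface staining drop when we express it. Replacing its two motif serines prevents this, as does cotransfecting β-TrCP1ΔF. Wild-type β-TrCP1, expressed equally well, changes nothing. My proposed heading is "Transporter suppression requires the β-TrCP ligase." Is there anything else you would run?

Yes, I would run a double knockout with add-back, because nothing you have done tests the endogenous ligase. The substitutions remove a binding site and ΔF sits on it, so they could agree even if a different partner did the work. Matching expression does not show that full-length receptor occupies the site as persistently as the fragment.

Build up to the knockout in this order, and give the last step the most weight.

1. Silence β-TrCP1, β-TrCP2 and both together with independent siRNAs. Quantify each depletion, by protein where possible.
2. Verify in the same cells that a known β-TrCP process, such as TNF-induced IκBα degradation, stops.
3. Calculate R = uptake with your protein / uptake with empty vector for every siRNA. Depletion alone can as much as double a membrane protein's surface level, so a shared denominator would mislead you.
4. Score activity as lost if R is near one, intact if it matches the control-siRNA value, and reduced if it lies between. Confirm a loss by rescue with siRNA-resistant receptor.
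5. Analyze surface and total transporter separately from uptake, because they need not move together.
6. Delete both paralogs. Measure R for your protein and its serine mutant in parental, knockout and receptor-restored cells.

Your heading is justified for these cells if knockout brings the protein down to the mutant's activity and add-back reverses that. Any suppression they still share is motif-independent. If your protein still beats the mutant, the motif probably has a role beyond this ligase.

Should suppression survive siRNA, report that and any weakening without claiming independence, even with IκBα stabilized. Tetherin antagonism by HIV-1 Vpu can survive siRNA yet lose almost all its motif-dependent component on knockout. Results differ between labs for unknown reasons, so your own cells must decide. Meanwhile, write "Suppression requires an intact motif and is blocked by a motif-binding receptor fragment."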